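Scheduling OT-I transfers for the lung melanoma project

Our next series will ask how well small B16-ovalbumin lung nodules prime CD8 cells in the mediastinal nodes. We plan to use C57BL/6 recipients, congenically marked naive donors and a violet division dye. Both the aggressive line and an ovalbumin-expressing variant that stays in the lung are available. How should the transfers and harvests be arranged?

1. Give 4 × 10^5 tumor cells intravenously, using both lines in separate groups. The aggressive line can invade nodes mid-assay, so the lung-confined variant is needed, although it may differ in other ways.

2. Transfer 2 × 10^6 labeled cells on day 1 or 7, and into unchallenged mice. Never drop day 7. Established nodules can activate T cells yet yield few IFNγ producers, even when stable and without nodal spread, and a good day 1 response can conceal this. Other labs' results are mixed, so check it in our mice.

3. Stain CD69 at 24 hours. In parallel mice, read division and restimulated IFNγ five days after transfer, because recognition does not ensure function.

4. Screen nodes by calibrated Trp2 PCR to assess invasion. Fewer than about ten tumor cells can escape detection.

5. Compare the groups once day 1 has worked as the positive control. If day 7 matches it, record no defect at that stage. If day 7 cells divide with little IFNγ in clean nodes, report defective priming by established nodules.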